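When a supply is fixed, every extra claimant can leave less for the one you care about. In peptide identification, each mass spectrum is awarded to its best-scoring candidate. Fill your database with doubtful predictions, and wrong sequences of the same mass win spectra from the right ones. More candidates give you fewer correct answers.

Something similar seems to happen when you test whether certain transporters carry ATP into yeast peroxisomes. You feed the cells oleate to induce these organelles, and the transporters look inactive, probably because a product of oleate competes for passage. In both cases, a well-meant addition takes something away.

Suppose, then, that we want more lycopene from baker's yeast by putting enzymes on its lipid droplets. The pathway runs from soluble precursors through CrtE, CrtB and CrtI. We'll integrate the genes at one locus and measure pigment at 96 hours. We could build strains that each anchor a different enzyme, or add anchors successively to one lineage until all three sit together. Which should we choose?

The second route keeps adding tenants without adding floor space, so each may squeeze the others. The droplet surface is our spectrum or transporter, and the best fusion is the claimant that may lose. If titer dropped, we couldn't tell crowding from a damaged enzyme, and might discard our most useful construct.

Take the first route. Co-anchored enzymes appear to compete for surface and can make much less than the best one anchored alone. Begin with CrtI, whose substrate is the oiliest, and try it facing both inward and outward, because orientation can change the gain. Then try CrtE facing the cytosol. Some groups combine anchors without loss, so do pair the successful fusions, but grow each pair beside your best single fusion and keep whichever makes more.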